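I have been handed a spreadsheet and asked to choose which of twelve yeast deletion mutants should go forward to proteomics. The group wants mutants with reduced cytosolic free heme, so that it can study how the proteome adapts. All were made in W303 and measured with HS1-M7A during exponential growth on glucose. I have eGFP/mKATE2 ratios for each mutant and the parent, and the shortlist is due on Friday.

W303 catches my eye, because its Hap1 is functional. Healthy cells of this background usually leave M7A nearly empty; the textbook 20-50% loading reflects S288C's defective HAP1. Ranking these ratios could mean spending our proteomics budget on noise.

I need HS1, which should start near 70%. That estimate is thinly supported, so I'll check both sensors in the parent. For each strain, I'll calculate occupancy as (R − R_empty)/(R_full − R_empty), with limits from heme-depleted and permeabilized, hemin-saturated cells. Provided HS1 has the clearer downward range, I'll shortlist mutants that lower it beyond replicate scatter.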